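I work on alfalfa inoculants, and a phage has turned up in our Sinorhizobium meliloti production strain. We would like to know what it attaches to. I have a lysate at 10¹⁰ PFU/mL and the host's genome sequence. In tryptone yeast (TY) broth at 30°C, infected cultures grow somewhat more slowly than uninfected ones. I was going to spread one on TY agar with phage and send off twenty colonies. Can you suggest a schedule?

Postpone the colony picking until you can make this phage clear the parent. Slower growth means that many ordinary cells may be surviving, perhaps because they display little receptor in TY. Your twenty colonies could all be genetically sensitive.

1. Begin by comparing TY with defined media that support your strain, supplying calcium, iron and any required vitamins. Preculture in each medium and use exponential cells, because receptor display can also change with growth phase. Inoculate at 10⁵ CFU/mL, with and without one phage per cell. Follow optical density at 30°C for 24 hours, or longer until controls have grown.
2. Calculate infected curve area divided by control area for each medium. Pick one with a low ratio and visible clearing, and use it for everything below. Returning to TY for retesting could hide the difference between mutant and parent.
3. Grow cultures to OD600 0.5, dilute, and fill 90 wells with 10⁴–10⁵ cells and 10⁸ PFU in 200 µL each. Seal and shake for at least 36–48 hours, allowing extra time for this slow grower.
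4. Count the clear wells, K, and estimate mutant frequency as −ln(K/90)/N, where N is cells per well. Change N until K falls between 20 and 80. Should every well grow, test the survivors. Use fewer cells if they are resistant, and revisit the medium if they are sensitive.
5. Purify survivors from independent cultures by three streakings, confirm resistance, and sequence them together with your current parent stock.
6. Mix cells with one phage per hundred cells and titre the free phage after ten minutes. Receptor mutants should leave nearly all of it unbound, unlike the parent. Restoring the gene should restore adsorption and plaques.

This advice comes from a couple of Pseudomonas phages, and findings elsewhere are mixed. Minimal medium is not always better, so check the first comparison before committing to sequencing.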